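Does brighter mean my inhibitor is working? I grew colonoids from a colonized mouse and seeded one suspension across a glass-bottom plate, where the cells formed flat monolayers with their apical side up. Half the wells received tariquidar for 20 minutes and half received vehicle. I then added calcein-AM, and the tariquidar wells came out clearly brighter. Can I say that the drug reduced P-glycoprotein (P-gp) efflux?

Best answer: Yes, the usual reading is right for your plate.

It would be unsafe if you were comparing colonoids from colonized and germ-free mice. Calcein-AM fluoresces only after esterases cleave it, and colonization can strongly induce carboxylesterases along with P-gp. Cells with more pump can therefore be brighter. Intact, apical-in colonoids also export substrate into a closed lumen that stays in the image. In that comparison, brightness would not even tell you which group pumps more.

Your wells, however, all came from one suspension, so they began with the same esterase content, and 20 minutes leaves little time for induction. Their apical surface also faces the medium, so exported dye leaves the cell layer. Blocking the pump simply lets more calcein-AM stay long enough to be cleaved and trapped.

Subtract the background, confirm similar cell coverage and viability, and divide the mean tariquidar signal by the mean vehicle signal at the same loading time and exposure. Repeat on independent platings, and report a ratio reliably above one as inhibition of efflux.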